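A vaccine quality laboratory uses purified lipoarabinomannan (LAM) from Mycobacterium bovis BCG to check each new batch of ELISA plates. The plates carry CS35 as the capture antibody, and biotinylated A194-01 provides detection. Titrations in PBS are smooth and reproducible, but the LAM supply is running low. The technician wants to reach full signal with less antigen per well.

**What should she try first?**

She should deacylate some LAM in 0.25 N NaOH, starting with two hours at 37 °C, then neutralize and desalt. Expect saturation with roughly eight- to tenfold less antigen.

**Why does native LAM underperform?**

Succinate and other esters probably hide many terminal arabinan epitopes, and base removes them. The mechanism is inferred, and she should confirm the gain against native LAM at matched carbohydrate concentration.

**Does losing the anchor's fatty acids matter?**

It hurts adsorption to bare plastic, but her plates capture by antibody, so expect no net penalty.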